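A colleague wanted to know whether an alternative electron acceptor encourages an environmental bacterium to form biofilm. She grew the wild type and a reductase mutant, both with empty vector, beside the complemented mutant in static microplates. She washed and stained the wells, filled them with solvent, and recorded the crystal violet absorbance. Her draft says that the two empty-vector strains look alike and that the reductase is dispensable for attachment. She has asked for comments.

The conclusion is premature because each reading pools two communities. One lines the wall where medium meets air. The other occupies the oxygen-starved base, where the acceptor is most likely to matter. Carrying even an empty plasmid can enlarge the first until changes in the second barely register.

If the base supplies a fraction f of the untreated stain and it alone changes k-fold, the total changes by a factor of 1 + f(k − 1). A tripling of a base that holds a tenth of the dye would raise the reading by only 20%.

She should repeat the assay with two changes. The first is to include plasmid-free wild type and mutant, testing every strain with and without acceptor. Nobody knows how widespread the vector effect is, and this pair will show whether her baseline has moved. The second is to photograph the dry, stained wells from the side and below, grading ring and base separately before dissolving anything.

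If the rings are modest, totals will serve. If they dominate, she should compare the strains' responses using images of the base, having chosen that measure in advance.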